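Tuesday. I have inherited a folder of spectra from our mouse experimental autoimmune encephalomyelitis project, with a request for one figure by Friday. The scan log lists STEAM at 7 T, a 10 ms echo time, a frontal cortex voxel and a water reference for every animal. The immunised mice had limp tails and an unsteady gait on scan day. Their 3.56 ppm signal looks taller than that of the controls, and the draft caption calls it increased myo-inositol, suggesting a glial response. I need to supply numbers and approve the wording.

Is there any reason to doubt that label? There would be if we had scanned lumbar cord grey matter. Glycine is plentiful there and seems to account for most of that peak, so I would need it in the basis from the outset and might get no usable myo-inositol value at all.

But the log says frontal cortex. The limp tails reflect cord disease, whereas the signal comes from forebrain, where glycine is a minor contributor. Myo-inositol is the right default, and I have no reason to book extra scans.

I will run our normal brain fit with the basis for this STEAM sequence, out to 4.2 ppm. As always, I will look over linewidths and residuals, keep estimates with Cramér-Rao bounds of roughly 15% or better, and note how many remain per group. Then I will make sure creatine holds steady against water and plot myo-inositol/creatine for each mouse.

If the difference holds up, the caption can stay. "Suggesting a glial response" is suitably cautious without histology.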